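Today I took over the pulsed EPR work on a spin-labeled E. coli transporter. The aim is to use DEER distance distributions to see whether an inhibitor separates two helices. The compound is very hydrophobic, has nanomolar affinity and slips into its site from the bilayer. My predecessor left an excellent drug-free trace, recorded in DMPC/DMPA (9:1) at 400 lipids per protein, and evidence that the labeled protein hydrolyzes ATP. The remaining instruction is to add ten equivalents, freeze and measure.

If the distances came back unchanged, I could not tell whether the helices stay put or the compound never arrived. In short, saturated lipids I should provisionally expect ten equivalents to do very little. An inhibitor taking this route can need something like thirty times more compound there than in native-like lipids, whichever instrument I use afterward. The evidence is slim and the responsible lipid property is unknown, so I need to check our system.

First, I will reconstitute the labeled protein in both the old mixture and POPE/POPG (4:1), which approximates its home membrane. Both will have 400 lipids per protein.

Next, I will measure ATPase activity at 1, 3, 10, 30, 100 and 300 equivalents, always after one hour at room temperature. Each series gets its own solvent control for normalization. Stopping at 100 could hide a late response.

Could I simply add more drug to the old sample? Its maximum membrane mole fraction is R/(R + L), with R inhibitors and L lipids per protein. Ten equivalents give 10/410, or about 2%, while 300 give 300/700, or about 43%. At that loading, a changed trace might reflect aggregation or a damaged bilayer. I would rather change lipids.

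If the titrations differ, I will ask for proton magic-angle-spinning NOESY spectra of protein-free vesicles in heavy water, with one drug per five lipids and mixing times of 50 to 400 ms. Weaker cross peaks between drug and acyl chains would support poorer penetration, although mobility also affects them.

Finally, I will take the mixture that permits low-dose inhibition and use the verified ratio for DEER. I must check that basal activity and the overall spectra survive any switch, and record a new drug-free trace. Otherwise I might credit the inhibitor with a movement caused by lipid alone.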